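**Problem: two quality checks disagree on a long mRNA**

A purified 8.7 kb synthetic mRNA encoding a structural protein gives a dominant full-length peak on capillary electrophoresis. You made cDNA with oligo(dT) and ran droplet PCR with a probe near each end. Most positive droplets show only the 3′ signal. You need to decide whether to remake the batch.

**Likely cause:** Reverse transcriptase that stops early turns intact RNA into 3′-only cDNA. At this length, tube reactions primed with oligo(dT) or hexamers can miss half or more of the intact molecules.

**Fix:** Keep the batch and try one-step RT-ddPCR, which partitions the RNA before copying it. With two regions and Poisson correction, this can come close to electrophoresis.

Dilute until under 20% of droplets are positive. Calculate linked copies per droplet as ln[q₀/(q₅q₃)], where q₀ is the double-negative fraction and q₅ and q₃ are the fractions negative for each assay. This discounts chance pairings. Compare it with each end's total, −ln(q₅) and −ln(q₃).

**Confirm:** Run a similarly long RNA of known integrity alongside. One-step can also create apparent fragments, and nobody knows why laboratories get different results, so neither format is trustworthy unchecked.

**Other samples:** For overlapping transcripts from cells, use tube synthesis with SuperScript IV and a single gene-specific 3′ primer before partitioning. That preserves linkage over nearly 3 kb, but longer spans need validation.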